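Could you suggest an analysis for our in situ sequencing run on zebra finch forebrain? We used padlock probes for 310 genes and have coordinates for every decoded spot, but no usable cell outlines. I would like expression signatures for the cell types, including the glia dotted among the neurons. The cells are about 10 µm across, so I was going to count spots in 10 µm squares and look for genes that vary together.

Start nearer 40 µm and use independent component analysis, which can unmix scattered glia from shared bins. Cell-sized squares hold sparse fragments and can yield components describing single genes.

Grid at 10, 20, 30, 40, 60 and 90 µm, normalize with sctransform, and fit about 100 components each time. Count each component's contributors, the genes loading at least three standard deviations from its mean loading. Plot the fractions with one contributor and with at most three against width. Choose a width safely above their sharp rise that still resolves your anatomy.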